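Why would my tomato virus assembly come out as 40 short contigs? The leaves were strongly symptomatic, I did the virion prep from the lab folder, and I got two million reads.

My best bet is that too few of the two million reads are viral. Strong symptoms don't guarantee a high titer, and a general virion prep can lose the virus while keeping plenty of plant material. To find out, run the contigs through BLASTn and BLASTx, then map all trimmed reads to tomato (including chloroplast and rRNA) and to the closest virus. Some of the 40 may simply be host, and the coverage plot should explain the rest.

Thin coverage with gaps, below about 10 to 20x, points to poor enrichment. Check what the lab protocol was designed for. Tobamoviruses survive almost anything, but enveloped tomato spotted wilt virus is destroyed by chloroform or detergent, and phloem-limited viruses give low yields. If you're close and duplication is low, sequence more. Otherwise, change the prep.

Coverage in the thousands points to the assembler, because at that depth sequencing errors break up the graph. Remove host reads, subsample to about 100x and reassemble with SPAdes, using rnaviral mode for an RNA virus. This takes minutes and may be the whole fix.

Tall peaks separated by empty stretches suggest amplification bias from low input, particularly if you used random PCR. Trim off the primer tags and reassemble, then remake the library with more template and fewer cycles if gaps remain.

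Overlapping contigs that hit the same region but differ in sequence suggest mixed strains, which are common with pepino mosaic virus. Bin the reads against each strain and assemble separately. Segmented viruses and coinfections will also give several contigs legitimately.

If you need to start again, I'd skip the virion prep and extract total RNA from about 100 mg of young symptomatic leaf, with DNase, plant rRNA depletion and 10 to 20 million reads. For leaf curl suggesting a begomovirus, use total DNA with rolling circle amplification instead. If only a few gaps remain, PCR across them and Sanger sequence the products.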